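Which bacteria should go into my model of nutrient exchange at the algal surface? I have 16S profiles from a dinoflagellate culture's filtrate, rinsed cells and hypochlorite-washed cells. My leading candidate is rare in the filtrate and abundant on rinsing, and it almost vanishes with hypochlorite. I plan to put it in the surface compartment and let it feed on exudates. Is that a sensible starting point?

Leave its compartment open for now. A bacterium that multiplies inside algae can also slide from about a third of reads to less than 5% after hypochlorite, perhaps through damage to internal DNA or removal of a plentiful extracellular stage. How often this happens is unknown, but your model could assign it the wrong food supply. Record both percentages, list it as closely associated with unresolved location, and run the model with each placement. Choose between them after confocal imaging with a taxon-specific fluorescent probe and an antisense control.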